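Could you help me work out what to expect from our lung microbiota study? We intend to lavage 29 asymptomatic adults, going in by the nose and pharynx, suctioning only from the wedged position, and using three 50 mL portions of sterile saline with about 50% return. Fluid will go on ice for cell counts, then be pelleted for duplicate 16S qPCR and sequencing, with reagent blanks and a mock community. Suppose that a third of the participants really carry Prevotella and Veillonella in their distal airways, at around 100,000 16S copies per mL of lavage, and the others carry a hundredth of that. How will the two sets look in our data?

Let's imagine we finish with clean blanks, an accurate mock community and matching duplicates, yet label the wrong people as carriers. Which step did those controls miss? None of them travelled through the pharynx. The scope could carry down secretions rich in Prevotella and Veillonella, and we would measure them faithfully as lung bacteria.

So let's put sizes on that. We recover about 75 mL, giving 7.5 million copies from a carrier and 75,000 from anyone else. If throat secretions hold very roughly 100,000 copies of these genera per microlitre, we need about 75 µL in the recovered fluid to create a false carrier. Even with secretions ten times richer, we need several microlitres. But we don't suction until wedged, so we aren't drawing throat fluid into the channel, and most of the film on the outside never meets the lavage. Carryover of around a microlitre or less seems more plausible. That could lift the low group severalfold, but would rarely close a hundredfold gap.

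Next, we look at reagent background. At 1,000 copies per mL, with only part of each extract entering the PCR, contaminants could take a noticeable share of the low group's reads. Our blanks can see that, however, and it should be small beside the carriers' signal.

We should therefore expect two distinguishable sets. About ten people will have high 16S loads, near 100,000 copies per mL before extraction losses, with reproducible profiles rich in Prevotella and Veillonella. About nineteen will sit up to two logs lower, with noisier profiles and more taxa shared with the blanks. Background and other bacteria may narrow the gap in total 16S. Both genera can still appear in the low set, so we should separate the groups using load together with composition, and avoid treating those trace reads as proof of lung residence.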